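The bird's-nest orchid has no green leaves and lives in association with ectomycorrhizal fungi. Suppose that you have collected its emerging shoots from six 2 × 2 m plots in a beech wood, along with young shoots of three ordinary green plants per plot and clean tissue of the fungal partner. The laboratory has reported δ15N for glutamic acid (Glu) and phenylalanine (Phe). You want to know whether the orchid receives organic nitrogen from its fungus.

Examine the two amino acids separately. The familiar trophic position formula, (Glu − Phe + 8.4)/7.6 + 1, assumes that Phe preserves the δ15N of the food. In fungus-feeding plants, however, Phe can lie roughly 10–20‰ above the fungus while Glu barely changes. Since the fungus has already raised Glu, subtraction cancels the two rises and the orchid appears autotrophic.

1. Within each plot, calculate ε = orchid δ15N − mean autotroph δ15N, once for Glu and once for Phe.
2. Judge each ε against the variation among the autotrophs.
3. Calculate orchid minus fungus for each amino acid.

Organic uptake is supported when both ε values are clearly positive and Phe exceeds its fungal value by more than Glu does. With ectomycorrhizal partners, ε near 15‰ is a guide rather than a threshold.

The offsets from fungi rest on very few measurements, so check that your fungus has a trophic position of about 2–3 and compare your conclusion with bulk δ13C, δ15N and nitrogen concentration. The pattern establishes neither carbon transfer nor degree of dependence, and proof of nitrogen transfer requires tracers.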